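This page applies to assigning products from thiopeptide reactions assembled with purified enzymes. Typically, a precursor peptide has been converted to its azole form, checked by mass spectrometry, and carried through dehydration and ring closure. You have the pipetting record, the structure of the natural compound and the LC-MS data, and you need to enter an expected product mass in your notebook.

1. Find out whether macrocyclase was present during dehydration, because its timing can reverse the mass error.
2. If dehydration finished without it, subtract 18.011 Da for every free serine, and consider threonines. Copying the natural pattern overlooks spared sites, which can still react after azoles form. Lactazole comes out 18 Da light.
3. If both enzymes followed the azoles together, allow for a missed dehydration, since cyclization may come first. Lactazole comes out 18 Da heavy.
4. Extract the native mass and at least one water either side, because other pathways may differ.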